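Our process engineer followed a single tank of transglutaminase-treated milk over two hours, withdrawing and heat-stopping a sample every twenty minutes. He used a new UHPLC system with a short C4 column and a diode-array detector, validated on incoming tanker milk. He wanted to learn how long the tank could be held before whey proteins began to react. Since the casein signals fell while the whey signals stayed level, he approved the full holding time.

The validation used tanker milk, which contains none of the enzyme's cross-linked products. In the tank, those products accumulate as the casein signals fall. A C4 column is still a reversed-phase separation, however fast the instrument, so they may elute beneath the whey proteins and make up for disappearing monomer. The diode array offers little protection because protein UV spectra are so similar. Co-elution is the probable explanation for such masking, but its extent on this column is untested.

He should repeat the hold alongside an enzyme-free portion, stopping both identically at each time and saving some unheated milk. Above all, he should run those pairs on a non-reducing 4–20% SDS gel with milk protein standards. If whey monomer bands weaken over time relative to their partners, the enzyme is modifying them. Calibrated densitometry gives the fraction remaining as treated monomer divided by time-matched control monomer.

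The same ratio from UHPLC exposes interference if it clearly exceeds one, but a level trace cannot clear the process. Approval of the holding time should wait for the gel.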